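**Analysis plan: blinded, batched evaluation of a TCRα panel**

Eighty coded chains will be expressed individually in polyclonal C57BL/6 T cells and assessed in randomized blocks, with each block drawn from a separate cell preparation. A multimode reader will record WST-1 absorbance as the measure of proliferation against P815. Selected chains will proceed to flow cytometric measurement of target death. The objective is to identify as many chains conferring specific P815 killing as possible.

A chain will advance if it passes against either P815 or H-2d splenocytes, which will be run side by side in every block. Metabolic screening of these T cells on P815 alone excludes approximately half of the chains that confer killing, and blinding and replication do not address that loss. Haplotype-matched splenocytes detect the excluded chains but can miss another killer, so neither assay may veto the other.

Both stimulators will be treated with mitomycin C and washed, and cultures will be read at 72 hours. Each assay will be analyzed separately within its block. Passing requires a signal significantly above the chain's own unstimulated or syngeneic background and above the allogeneic responses of untransduced and vector-only cells.

Chains negative in both assays will be reported as having unknown killing activity, and the final count will be presented as a minimum.

Advancing chains will be cultured for 24 hours with untreated fluorescent targets at two T cells per target, then stained with propidium iodide. We will declare a hit when P815 death exceeds both controls and a syngeneic tumor is spared.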